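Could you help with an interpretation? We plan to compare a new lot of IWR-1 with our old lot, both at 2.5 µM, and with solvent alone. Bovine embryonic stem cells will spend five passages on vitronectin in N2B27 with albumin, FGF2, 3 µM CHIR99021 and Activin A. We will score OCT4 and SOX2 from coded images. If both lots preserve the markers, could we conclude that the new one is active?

Wishful scoring is the obvious concern, but coding the images deals with that. I looked harder at your use of unchanged cells as evidence of protection. Where nothing threatens a system, it does equally well with a working safeguard or a useless one. On vitronectin with FGF2 and Activin A, these cells can keep both markers for four or five passages without IWR-1, probably because the WNT it normally counters comes from feeders. A dead lot could pass there.

That requires WNT activity to be low, however, and your CHIR99021 activates the pathway at a dose expected to abolish both markers unless IWR-1 is working.

So go ahead and read the comparison normally. Laboratories differ in what they see without IWR-1, so check your solvent wells as you would anyway. Markers lost there and retained with the new lot mean that it is active.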